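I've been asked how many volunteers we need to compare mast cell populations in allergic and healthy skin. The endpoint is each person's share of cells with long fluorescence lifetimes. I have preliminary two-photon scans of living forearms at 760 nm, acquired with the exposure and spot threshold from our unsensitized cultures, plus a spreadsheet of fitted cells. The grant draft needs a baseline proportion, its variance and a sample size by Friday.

Reset exposure and threshold for the long-lifetime cells before calculating any sample size. They are the brighter cells in our dishes, but in living dermis they are roughly 2.5 times dimmer than short-lifetime cells, so my baseline is probably low and its variance unreliable. I'll measure both groups at matched depths and fixed, safe power, then set exposure = pilot time × required photons / pilot photons, using the dim group's binned counts. If rescanning with that exposure and a lower threshold raises their share, I'll base the grant on fresh scans.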